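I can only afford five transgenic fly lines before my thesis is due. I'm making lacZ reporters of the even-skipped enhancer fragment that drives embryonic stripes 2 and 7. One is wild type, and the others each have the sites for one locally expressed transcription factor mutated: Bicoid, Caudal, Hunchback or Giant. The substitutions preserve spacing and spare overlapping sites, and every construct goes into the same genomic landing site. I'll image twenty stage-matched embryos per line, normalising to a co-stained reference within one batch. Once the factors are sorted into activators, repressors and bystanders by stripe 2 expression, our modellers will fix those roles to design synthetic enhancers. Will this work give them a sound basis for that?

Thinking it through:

Position effects and measurement noise look manageable. A shared landing site gives every construct the same surroundings, and if embryos vary by 20 percent, twenty per line gives a standard error of about 6 percent on a difference. Mutagenesis could leave weak sites behind, but losing the strong ones should still expose a major activator or repressor.

The harder question is whether each factor has a single role to find. Each mutant tells us what one set of sites does while all the others remain. Bicoid activates stripe 2 and Giant sets its anterior border, so those results are fairly predictable. Hunchback, however, can activate or repress depending on its neighbours, and it represses the enhancer for stripes 3 and 7. It is abundant where stripe 2 forms, so our fragment must either use it or keep its repression in check. Caudal is comparatively scarce that far forward, yet even modest binding could have a large effect if it restrains a plentiful repressor.

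Suppose Caudal does that job. Removing its sites would unleash Hunchback and erase the stripe, so we would call Caudal an activator. Removing Hunchback sites would change little, because their repression was already neutralised, so we would call Hunchback a bystander. Both measurements would be reproducible, yet a synthetic enhancer carrying Hunchback sites without Caudal protection could be unexpectedly silent.

More embryos cannot separate those explanations, but removing both sets of sites can. If Caudal activates independently, the stripe should stay weak in the double mutant. If it mainly counteracts Hunchback, the stripe should return.

As designed, then, the five lines would not justify fixed roles. I am confident of that ambiguity, though less sure of this particular mechanism. We should replace the Giant line, whose outcome is already well established, with a Caudal and Hunchback double mutant, and have the modellers let roles depend on neighbouring sites. That keeps us at five lines while testing the assumption most likely to spoil their designs.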